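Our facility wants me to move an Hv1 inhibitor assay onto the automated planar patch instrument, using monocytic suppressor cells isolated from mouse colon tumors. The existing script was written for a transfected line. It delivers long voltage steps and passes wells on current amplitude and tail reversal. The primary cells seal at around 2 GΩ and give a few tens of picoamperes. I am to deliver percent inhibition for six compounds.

A chip does not make these tails any larger. Leak will bias their reversal toward zero, so the inherited filters would probably fail valid wells. I will remove both and have the script do this instead.

With buffered, impermeant solutions at pH 6.2 inside and 7.4 outside, it will hold at −80 mV and sweep from −60 to +150 mV in two seconds, every 15 seconds. Each sweep in each well gets its own line, fitted over −60 to −30 mV, checked for linearity and absence of activation, then subtracted. The readout is the remainder near +145 mV, where seal current alone approaches 70 pA.

Wells pass on stability, signal well above subtraction error, and reversible suppression by external pH 6.4, 6.2 and 5.7. Next comes one compound per well at pH 7.4, normalized to baseline alongside time-matched vehicle wells. The reference blocker, 200 µM ClGBI, goes last.

These rules are untested on our instrument, so a pilot chip must set the cutoffs. Hits need step recordings in transfected cells, because altered gating can imitate block.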